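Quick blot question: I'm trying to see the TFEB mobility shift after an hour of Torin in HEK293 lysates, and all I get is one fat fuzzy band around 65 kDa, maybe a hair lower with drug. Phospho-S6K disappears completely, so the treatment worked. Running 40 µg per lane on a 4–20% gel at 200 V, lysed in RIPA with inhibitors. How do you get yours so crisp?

The gel is the likeliest problem. A 4–20% gradient leaves little distance between TFEB's many phosphorylated forms, so they merge into one fat band. Use a 7.5 or 8% Tris-glycine gel, run at 80 V through the stack and then 100 to 120 V, and keep going until the 50 kDa marker is near the bottom. The lower voltage also reduces smearing from heat. GAPDH and actin may run off, so use vinculin or total protein as your loading control.

Next is overloading. Drop to 10 to 20 µg and use a short exposure, since a saturated band easily hides a shift of a few kDa. If the lysate is viscous, sonicate briefly and spin it hard, then load equal volumes with fresh reducing agent.

You can sort this out on one gel by running DMSO and Torin in adjacent lanes at both 10 and 20 µg, alongside DMSO lysate treated with lambda phosphatase for 30 minutes at 30 °C with manganese. Prepare that sample without phosphatase inhibitors, EDTA or SDS. It marks where dephosphorylated TFEB runs. Expect Torin to give a tighter, lower band near that position, while untreated TFEB stays somewhat fuzzy even on a good gel.

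If the DMSO band is already low, your cells may be partly starved, or TFEB is losing phosphate during harvest. Feed with fresh complete medium an hour or two before treatment, keep the cold PBS rinse brief, and try lysing directly in hot SDS sample buffer.

If the shift still isn't convincing, blot for phospho-TFEB Ser211 or Ser122, which may need an immunoprecipitation at endogenous levels, or try a gel with about 25 µM Phos-tag. Nuclear translocation by immunofluorescence is also a good independent readout after an hour of Torin.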